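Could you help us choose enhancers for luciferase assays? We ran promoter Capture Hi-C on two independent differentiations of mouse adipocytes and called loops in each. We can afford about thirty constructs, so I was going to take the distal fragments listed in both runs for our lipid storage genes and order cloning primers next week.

Rebuild the shortlist before ordering. Limited sampling often displaces a loop by several fragments, so exact intersection loses good candidates. It keeps under a tenth of ChiCMaxima calls and roughly half of GOTHiC's, though greater overlap doesn't guarantee better candidates.

For each promoter, measure distances between the runs' nearest calls, then accept pairs within a tolerance suggested by that distribution, usually 20 kb. Success varies between labs, so verify that paired calls share a profile peak. These regions are too wide to identify one enhancer, so use H3K27ac peaks to choose inserts.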